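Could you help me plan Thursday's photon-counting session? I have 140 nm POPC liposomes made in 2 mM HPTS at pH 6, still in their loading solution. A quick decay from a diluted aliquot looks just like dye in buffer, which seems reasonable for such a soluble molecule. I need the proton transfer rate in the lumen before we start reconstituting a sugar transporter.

When HPTS is on both sides of the membrane, the outside population dominates the decay, so your quick trace says little about the lumen. Expect trapped dye to transfer its proton at roughly half the bulk rate of 9 ns⁻¹. Membrane interaction is the likely reason. Although the interior is mostly water, your millimolar dye faces tens of millimolar inner-leaflet lipid and need not be evenly distributed.

1. Gel-filter the liposomes shortly before measuring, and save an unfiltered portion.
2. Excite near 400 nm and collect at 440–470 nm. Your pH is suitable, since the trapped dye's pKa is about 7.1.
3. Record the instrument response and include it when fitting the initial decay. Start k_PT at 5 ns⁻¹ and allow 2–12 ns⁻¹. Report an effective rate, because free and associated dye may both contribute.
4. Analyze the recombination tail separately, using p(t) ∝ I(t)exp(t/τ) with τ ≈ 5.5 ns. The late log-log slope is about −d/2, where d is the diffusion dimensionality. Buffer scavenging can distort it.
5. Run free dye, unfiltered liposomes and filtered liposomes in identical buffer at the same pH. Only the last should be markedly slower. If it also gives 9 ns⁻¹, check for leakage or poor separation.
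6. When you add the transporter, compare against dye-loaded, protein-free liposomes. Otherwise you could credit the protein with the effect of encapsulation.

If you later want to follow proton transfer at the membrane surface, switch to a lipid-tethered derivative. Trapped HPTS can miss changes there despite its slower decay.

The starting value rests on limited evidence, and binding is only inferred. Test that explanation with anisotropy and by varying dye loading and salt. Remeasure whenever conditions change, especially with anionic lipids, which should repel the dye.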